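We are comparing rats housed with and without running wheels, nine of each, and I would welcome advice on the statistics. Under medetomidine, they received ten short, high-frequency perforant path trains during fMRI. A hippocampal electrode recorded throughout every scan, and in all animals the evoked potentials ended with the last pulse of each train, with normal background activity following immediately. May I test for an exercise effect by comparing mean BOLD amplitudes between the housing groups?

Yes, you may. Group means become misleading when stimulation sets off afterdischarges in only some rats, prolonging their first hippocampal BOLD response and changing their later ones. Such sessions need to be separated before treatments are compared. Your recordings show that no discharge outlasted a train in any animal, so that reason for separating them is absent.

Convert the responses to percent change from the 12 seconds preceding each train, and average the stable late trains for each rat. Then compare all nine runners with all nine controls, reporting the difference and its confidence interval.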